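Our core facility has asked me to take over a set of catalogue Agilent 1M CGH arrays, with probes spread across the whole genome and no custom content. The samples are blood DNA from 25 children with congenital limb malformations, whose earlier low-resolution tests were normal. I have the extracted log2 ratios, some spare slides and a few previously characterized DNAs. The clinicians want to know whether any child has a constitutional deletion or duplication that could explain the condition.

With a million probes I expect plenty of calls, and my instinct is to turn up the threshold. But probes lie a few kilobases apart, so a ten-kilobase deletion touches only a handful. ADM-2 behaves here as it does on custom slides, scoring about |mean log2 ratio| × √(probe count) / noise. At noise 0.2, a perfect two-probe deletion works out near 7, and a forty-probe ripple of 0.35 near 11. Threshold 8 would keep the wrong one. I need to let both in and separate them by depth.

First, I'll check derivative log ratio spread, hoping for 0.2 or below and rerunning anything at 0.3 or above.

Second, I'll run ADM-2 at 6, leaving Fuzzy Zero off and turning centralization and GC correction on. I'll export every interval with at least two probes and an absolute mean greater than 0.3.

Third comes the step that matters most. At least one third of an interval's probes must reach +0.5 if it is a gain or −0.8 if it is a loss, and three-probe intervals need two. Real single-copy changes approach +0.58 and −1, which ripples rarely do. Any suspected mosaic will need a separate analysis, because its true shift would be shallow too.

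Fourth, I'll go through each profile, including limb development loci without calls, and rate candidates likely, possible or unlikely against their neighbours and the array's noise. Someone else will review them after me.

Fifth, anything reportable goes to qPCR, however handsome it looks, particularly near a centromere.

The cutoffs come from custom designs and are not well tested even there. Before committing, I'll count the confirmed and refuted calls each setting keeps, making sure small known variants are included, and ease the cutoffs if true ratios are compressed. The spare slides will go on replicates, since one run may miss a fifth to a half of calls.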